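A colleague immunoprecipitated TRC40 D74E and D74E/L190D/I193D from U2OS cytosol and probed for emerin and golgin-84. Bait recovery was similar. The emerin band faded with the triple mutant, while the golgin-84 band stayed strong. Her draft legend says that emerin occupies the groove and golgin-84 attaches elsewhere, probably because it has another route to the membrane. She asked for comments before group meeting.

The golgin-84 conclusion is premature. Alternative routes do not explain retention, since Sec61β has them and is lost from this mutant. The better clue is golgin-84's central transmembrane histidine, shared by other golgins that the mutant retains or enriches. The aspartates may create a patch that suits such anchors. She should repeat the pulldown with D74E/L190K/I193K included, divide client by bait, and compare with D74E. Loss with lysines, expected here, suggests charge-sensitive groove binding. Only retention with both would point elsewhere. The histidine's role remains hypothetical until she mutates it.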